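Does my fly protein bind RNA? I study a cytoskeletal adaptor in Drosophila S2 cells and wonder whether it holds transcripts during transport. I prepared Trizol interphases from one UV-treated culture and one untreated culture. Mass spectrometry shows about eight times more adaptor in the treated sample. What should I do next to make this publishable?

Most people would add replicates, but those would repeat a bias: crosslinked material increases recovery of uncrosslinked protein too. Instead, SILAC-label two cultures, irradiate one, and merge them equally before lysis so that both share one background. If enrichment survives, split the purified complexes, treat half with RNase, and immunoblot after SDS-PAGE. Attached RNA slows migration, so report binding only if digestion intensifies the adaptor's normal band. No change is inconclusive. Support for this approach comes mainly from human cells, so check it with a known fly binder and tubulin.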